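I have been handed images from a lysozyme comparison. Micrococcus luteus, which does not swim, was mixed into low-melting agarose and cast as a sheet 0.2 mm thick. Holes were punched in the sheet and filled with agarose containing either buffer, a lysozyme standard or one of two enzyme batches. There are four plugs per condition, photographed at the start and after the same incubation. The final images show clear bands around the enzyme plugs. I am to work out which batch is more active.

The holes were cut from a sheet that already contained the cells. That means bacteria were held in place right up to each cut edge before any source was added.

I care about the order because an empty band of non-swimmers can have another origin. When a suspension is run around a previously set plug, it may leave a cell-free margin, probably stagnant liquid that loading fails to displace. Non-swimmers would need nearly two hours to diffuse across 50 µm, so the margin could pass for a biological effect. The evidence comes from E. coli in one chamber design, and the mechanism is only proposed. In any case, no suspension had to flow up to these plugs. I can read the clearing as lysis and use the same cells around buffer plugs as my baseline.

My plan is the usual one.

1. I will mark each hole's boundary in the starting image and measure all distances from there.
2. I will measure background-corrected cell signal in narrow rings and divide by the distant plateau, which allows for differences in sheet thickness and cell density.
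3. I will define the clearing width as the distance where the signal recovers to half its plateau, averaging opposite sides to get one value per plug.
4. I will process the buffer plugs identically. They should show cells up to the edge, and the starting images will let me exclude any holes torn during punching.
5. I will convert widths to zone diameters by adding twice the width to the hole diameter, then plot the standards' diameters against the logarithm of their activity.
6. I will interpolate both batches within that calibration range, correct for dilution, and report the mean and spread across their four plugs.

At equal dilution, the batch with the wider zone is the more active in this assay, provided the difference stands clear of the variation between plugs.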